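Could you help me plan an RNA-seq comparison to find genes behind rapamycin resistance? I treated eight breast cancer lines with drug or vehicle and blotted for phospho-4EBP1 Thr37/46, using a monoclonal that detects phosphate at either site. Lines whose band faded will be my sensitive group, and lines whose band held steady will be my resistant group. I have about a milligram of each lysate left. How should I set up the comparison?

Recheck your resistant group before sequencing anything. Rapamycin can turn doubly phosphorylated 4EBP1 into the singly phosphorylated form, which your antibody still binds, so responding lines may be misclassified.

Digest the leftover lysates, adding equal amounts of heavy synthetic standards for both forms. Capture the peptides with your blotting antibody and separate them by mass spectrometry. For each form, divide the treated endogenous/standard ratio by the vehicle ratio, then by the total 4EBP1 fold change. A falling double form indicates a response, even if the single form rises. Regroup accordingly, then sequence.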